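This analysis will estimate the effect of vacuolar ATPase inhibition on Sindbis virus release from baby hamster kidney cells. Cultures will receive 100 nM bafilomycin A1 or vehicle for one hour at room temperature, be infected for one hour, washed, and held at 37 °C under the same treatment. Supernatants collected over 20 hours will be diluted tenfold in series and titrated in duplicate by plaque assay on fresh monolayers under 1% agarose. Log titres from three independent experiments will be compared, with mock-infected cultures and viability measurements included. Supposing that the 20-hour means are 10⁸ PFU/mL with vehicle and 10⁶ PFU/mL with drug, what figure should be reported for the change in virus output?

I start with what plaque assays were built for: freely dispersed, lytic virus in a liquid that leaves the indicator cells unaffected. Sindbis from hamster kidney cells fits well, but these samples also contain an inhibitor. Could it suppress plaques? At 10⁶ PFU/mL, I would count wells diluted roughly ten thousandfold, leaving about 10 pM bafilomycin before the overlay. That is far below the nanomolar concentrations needed to block acidification, so I can dismiss carryover.

Reading plaques as a particle count also assumes similar infectivity per particle. Bafilomycin could disturb glycoprotein maturation and increase the defective fraction. To erase this difference, however, it would have to lower specific infectivity a hundredfold while leaving particle production intact. That seems unlikely when the drug is expected to reduce the number of productively infected cells. A smaller shift is possible, but would not invalidate a result expressed as infectious virus.

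I also notice that the drug is present before infection and throughout, so the yield includes effects on entry and replication as well as exit. That limits the mechanistic claim without changing the number.

Provided viability is comparable, I would report a 2 log₁₀ reduction in infectious virus output at 20 hours, meaning 100-fold, or 99%, with a confidence interval calculated from the three log differences. I would describe it as reduced infectious yield under continuous bafilomycin treatment, without assigning it specifically to the release step.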